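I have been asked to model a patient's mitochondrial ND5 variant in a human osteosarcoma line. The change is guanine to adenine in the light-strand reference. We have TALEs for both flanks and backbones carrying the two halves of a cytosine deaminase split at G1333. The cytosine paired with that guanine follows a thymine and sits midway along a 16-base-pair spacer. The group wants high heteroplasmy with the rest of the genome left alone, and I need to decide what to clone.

I should put G1333-C on the TALE that recognizes the light strand and G1333-N on the one that recognizes the heavy strand. The reference shows a guanine, so the cytosine I must edit is on the heavy strand, and the C-terminal half belongs on the TALE for the opposite strand.

Filling the backbones in whichever order is convenient could make this good site look poor. The arrangement influences which strand gets edited, probably by setting how the rebuilt enzyme faces the helix. Support for this comes from a single mouse line, so I will also build the reciprocal and sequence sorted human cells from both after a week.

To check the rest of the genome, I will divide the mean cytosine-to-thymine frequency at non-target positions by that in untreated cells. If it is several times background, I will lower expression with a hammerhead ribozyme between the stop codon and polyadenylation signal, a T2A link between the monomers, or both. Together they can bring it to about background, although I must recheck editing at ND5 afterwards.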